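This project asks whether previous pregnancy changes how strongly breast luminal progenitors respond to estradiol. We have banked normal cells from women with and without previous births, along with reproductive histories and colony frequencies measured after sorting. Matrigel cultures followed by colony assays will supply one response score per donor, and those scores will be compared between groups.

Each score will be estradiol colony frequency divided by vehicle frequency, using 96-well gels seeded with 50,000 progenitors and no feeders. Adding irradiated fibroblasts for support would inflate the denominator, compressing roughly twofold responses toward one and potentially concealing group differences.

Because reports conflict, a pilot will verify that these dense cultures maintain input frequency in vehicle. Responsiveness will be judged from PGR, GREB1, H19 and ESR1 jointly at 24 hours, with optional sampling on treatment day seven. PGR induction is anticipated, but flat PGR and TFF1 alone will not trigger exclusion.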